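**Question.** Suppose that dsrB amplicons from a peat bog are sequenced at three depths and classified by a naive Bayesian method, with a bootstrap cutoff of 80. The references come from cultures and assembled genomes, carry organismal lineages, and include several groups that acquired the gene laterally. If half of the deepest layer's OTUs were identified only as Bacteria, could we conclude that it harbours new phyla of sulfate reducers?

**Model answer.** The marker has been inherited partly outside the family tree used to name it. Whenever this happens, almost identical references can have very different labels. Repeated draws from a query then probably favour different labels in turn, so low support can reflect disagreement among close matches as well as a lack of them.

Lateral transfer could supply that disagreement here, and the unnamed fraction may overstate novelty. New phyla cannot be inferred. The problem is seen with nrfA, but its extent for dsrB, whose tree follows the organisms' in many parts, is uncertain.

To find out, build a protein tree and give each reference copy a well-supported gene clade. Prefix every rank of its lineage with that clade, from domain to genus. Classify again with the same sequences and cutoff, and test errors with held-out references. OTUs hidden by conflicting labels should now gain a clade, and should sit among its members on the tree. Report these by clade and deepest supported taxon. Those outside all known clades are candidates for new gene lineages, with their hosts still unknown.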